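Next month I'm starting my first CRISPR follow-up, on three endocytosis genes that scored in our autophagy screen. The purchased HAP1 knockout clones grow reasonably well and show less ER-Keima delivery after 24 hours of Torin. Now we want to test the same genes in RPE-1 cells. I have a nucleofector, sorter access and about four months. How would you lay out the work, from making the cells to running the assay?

I'd use Cas9 RNP knockout pools in one reporter line and assay them early. Endocytosis mutants can adapt or be outgrown during cloning, so your healthy HAP1 clones may understate how sick fresh knockouts get.

- In month one, introduce ER-Keima by lentivirus, sort modest expressers and establish the Torin response. Check selection markers, as hTERT RPE-1 is often already puromycin resistant.
- In month two, nucleofect two or three guides per gene separately, starting with about 40 pmol Cas9 and 100 pmol sgRNA per 200,000 cells. Include AAVS1 and FIP200 controls. Aim for over 80% knockout by sequencing and blot, and freeze early.
- At 7 to 10 days after editing, give subconfluent cells 250 nM Torin 1 or vehicle for 8 and 24 hours, including a bafilomycin control. Run them live with a viability dye, measuring the 561/405 nm excitation ratio.
- Use months three and four for three independent repeats and rescue with guide-resistant cDNA.

Recheck editing at each harvest. If knockouts die or disappear, assay at days 4 to 5 or switch to CRISPRi or siRNA. Clone only if editing stays incomplete, and then compare at least three clones.

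Because endocytosis mutants can alter lysosomal pH, confirm hits by blotting for Keima processing, and run cytosolic Keima to see whether the defect is ER specific.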